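An insect farmer would reasonably assume that larval feeds kept in one room, and equally warm at harvest, had similar temperatures throughout. In fact, one moist feed can heat sharply and cool again while another warms slowly. A closing measurement cannot reveal an excursion that has already ended.

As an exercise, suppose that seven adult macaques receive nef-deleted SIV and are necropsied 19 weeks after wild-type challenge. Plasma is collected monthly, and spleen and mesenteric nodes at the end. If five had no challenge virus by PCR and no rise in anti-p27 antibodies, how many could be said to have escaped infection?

The solution starts from the long stretch in which the tissues go unobserved, allowing a disturbance to arise and settle. Infection stands in for the heating, and immune control for the cooling. Flat antibody titres do not exclude such an episode, so five is only an upper limit.

We cannot probe a spleen daily like a feed box, but Nef, absent from the vaccine, can leave a record. Test node T cells against Nef peptides exclusive to the challenge virus, and stain fixed spleen for wild-type Nef, with unchallenged vaccinees as controls. A reproducible positive in either indicates probable controlled or cleared infection. Report those animals in their own category, pooled neither with viraemic animals nor with those negative in every valid assay.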